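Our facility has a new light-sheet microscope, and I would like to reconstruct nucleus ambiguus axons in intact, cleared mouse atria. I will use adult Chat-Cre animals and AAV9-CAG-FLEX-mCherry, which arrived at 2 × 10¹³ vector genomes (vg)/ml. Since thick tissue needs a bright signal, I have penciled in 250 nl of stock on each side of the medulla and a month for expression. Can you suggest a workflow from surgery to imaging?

Lower the dose and get your brightness from antibodies. Whichever microscope you use, the mice must carry AAV in the ventrolateral medulla through weeks two and three, when sudden toxicity has been reported. Your plan delivers 5 × 10⁹ vg per side, whereas about 3 × 10⁸ can label cardiac ganglia.

Mix one part stock with nine parts cold sterile PBS. Along the right nucleus, deposit 50 nl at three rostrocaudal positions roughly 300 µm apart, holding the pipette still for five minutes after each.

Begin with a few animals and keep them for the entire month, since tolerance may vary between preparations. Agree on humane endpoints, assess weight, breathing and activity every day, and dilute further if they deteriorate late.

Support for this dose comes from limited work in immunostained sections, so test its sensitivity in cleared tissue yourself. Stain pilot atria for mCherry and PGP9.5, sectioning some and clearing others. If only the sections show fibers, improve antibody penetration and clearing. Before reconstructing, confirm that ambiguus neurons are labeled and the dorsal motor vagal nucleus is spared.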